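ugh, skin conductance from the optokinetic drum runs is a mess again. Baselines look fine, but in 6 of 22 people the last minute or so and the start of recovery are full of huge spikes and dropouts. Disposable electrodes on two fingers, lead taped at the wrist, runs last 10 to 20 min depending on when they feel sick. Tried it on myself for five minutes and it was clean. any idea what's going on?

Most likely sweat is lifting the electrodes. Cold sweating surges as nausea builds, right at the end of your runs, and it can loosen the adhesive so that contact comes and goes. Five comfortable minutes on yourself wouldn't reproduce that. The other good candidate is movement, since queasy people clench, grip the chair and tug the leads as the drum stops. Less likely, conductance is exceeding your amplifier's range.

Check whether those six were among the sickest, then zoom in on the raw traces. Abrupt falls towards zero mean lost contact, brief spikes around a normal level suggest movement, and a flat ceiling means you need lower gain. To reproduce it, exercise until you're sweaty with the electrodes on, then try keeping still, gripping and tugging the lead. If it looks like movement, ask whether anyone retched, and stop runs before nausea if so. With physical motion, mild nausea can become retching within seconds, though a drum may differ.

Next run, put fresh electrodes on dry skin ten minutes early, wrap each lightly with cohesive bandage, and leave a slack loop before the wrist tape. Rest that hand palm up, give the other something to hold, and keep people seated for the first few minutes of recovery. Look for lifted edges afterwards. If they still slip, switch to strap-on Ag/AgCl electrodes with isotonic gel.

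For the existing six, mark the bad stretches as missing and keep the rest, since dropping them could remove your strongest responders.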